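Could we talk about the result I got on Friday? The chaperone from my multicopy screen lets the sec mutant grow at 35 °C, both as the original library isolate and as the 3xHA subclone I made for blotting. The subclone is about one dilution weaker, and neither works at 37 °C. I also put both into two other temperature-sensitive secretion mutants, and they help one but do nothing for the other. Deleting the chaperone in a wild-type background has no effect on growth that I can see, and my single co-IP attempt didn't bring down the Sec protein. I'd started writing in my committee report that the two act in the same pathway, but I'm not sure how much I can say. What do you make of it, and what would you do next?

You have good evidence for partial suppression, but "same pathway" goes further than the data. A chaperone could help simply by stabilising a temperature-sensitive protein, which is my best bet, or by improving secretion indirectly. For the report, I'd write: "A multicopy library clone and an HA-tagged chaperone subclone partially suppress the growth defect of two of three secretion mutants tested, suggesting a functional link whose mechanism is not yet known."

Rescue at 35 but not 37 °C fits a need for residual Sec activity. The selectivity is interesting, but could reflect allele severity, so test the unresponsive mutant just above its own permissive limit. The healthy deletion may reflect redundancy, and one negative co-IP says little about a transient interaction.

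I'd first make a full-length, untagged subclone from genomic DNA, with native flanks in the same vector. Also check both library insert junctions. If the reading frame runs into the vector, that protein gains a foreign tail, as it does with a C-terminal tag, and both could suppress because the end is altered. Spot the untagged subclone beside the HA version, library isolate and empty vector, using three transformants each at 25, 33, 35 and 37 °C. If it matches the library isolate, you can call this dosage suppression, and the tag explains the small difference. If it stays weaker, look at missing regulatory sequence, vector copy number or a neighbouring gene. If it fails while HA works, rebuild any library fusion with the same flanks to test the altered end.

Next, ask whether secretion itself improves, using invertase secretion or, for an early block, carboxypeptidase Y processing after a shift to 35 °C. Blot for the mutant Sec protein in the same experiment if you can. More protein with extra chaperone would favour stabilisation, although unchanged levels would not exclude better folding. Include a couple of unrelated temperature-sensitive mutants in your spot tests, since rescuing those would suggest general folding assistance.

The most useful cross is the chaperone deletion to your sec mutant. Dissect at 25 °C and see whether the double mutants are sick or have a lower restrictive temperature, which would suggest that the chaperone matters at its normal level too. I'd leave the co-IP until after that, then try it with the mutant protein at 35 °C, a reversible crosslinker, ATP depletion if it is an Hsp70, and an untagged control.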